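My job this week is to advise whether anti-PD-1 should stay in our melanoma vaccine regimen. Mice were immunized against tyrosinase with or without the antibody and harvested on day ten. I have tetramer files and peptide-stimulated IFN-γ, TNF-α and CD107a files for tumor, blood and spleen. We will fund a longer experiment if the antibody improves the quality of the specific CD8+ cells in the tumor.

The obvious move is to divide IFN-γ-positive by tetramer-positive cells and favor the arm with more "percent functional." But that could reward whichever arm stains worse. Newly primed self-reactive cells in tumors can fail to hold tetramer while a strong peptide pulse still draws a little cytokine from them. My denominator could be smaller than my numerator even where the cells are badly impaired.

I will instead plot both background-subtracted frequencies for each mouse, keeping CD3-dim and CD8-dim events. Tetramer divided by IFN-γ will serve only as a detection check, with values under one in tumor but around one in blood pointing to missed cells. There is no established correction and little evidence on how widely this occurs, so each arm needs its own check.

My recommendation will rest on IFN-γ intensity, TNF-α coproduction and CD107a within the IFN-γ-positive gate. Spleen belongs in that comparison because blood may be partly impaired too. I will also request tenfold peptide dilutions, scaled to each sample's saturated top response. Greater sensitivity and stronger output per cell would justify keeping the antibody.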